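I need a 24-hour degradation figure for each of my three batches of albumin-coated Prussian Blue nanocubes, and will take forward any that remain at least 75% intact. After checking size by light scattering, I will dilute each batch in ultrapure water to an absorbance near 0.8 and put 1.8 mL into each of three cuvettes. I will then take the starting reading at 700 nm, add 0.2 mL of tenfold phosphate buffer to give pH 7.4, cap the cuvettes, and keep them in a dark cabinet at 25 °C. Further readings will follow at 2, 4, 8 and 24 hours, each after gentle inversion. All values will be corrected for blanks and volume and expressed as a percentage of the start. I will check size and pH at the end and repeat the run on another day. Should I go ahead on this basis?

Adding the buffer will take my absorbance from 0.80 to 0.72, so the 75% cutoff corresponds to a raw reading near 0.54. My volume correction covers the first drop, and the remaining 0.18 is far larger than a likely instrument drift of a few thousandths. My starting value, however, is measured in water and every later value in phosphate. Would intact particles absorb equally in both? I can spot that mismatch from the plan, but its effect had to be measured, and the experimental evidence so far is limited. On reaching pH 7.4, their band tends to shift to shorter wavelengths and fall by roughly a fifth within seconds, and acid reverses the change. Real breakdown takes hours. If my cubes behave that way, a batch that is 85% intact would read about 68% and be rejected.

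I will therefore add the buffer, mix and read within a minute, using that blank-corrected value as each cuvette's 100%. The step may differ for my batches, so I will take a few more readings over the first five minutes to confirm that it gives way to a slow decline. The rest of the schedule can stand, and I will take forward batches that keep at least 75% of their initial absorbance in buffer at 24 hours.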